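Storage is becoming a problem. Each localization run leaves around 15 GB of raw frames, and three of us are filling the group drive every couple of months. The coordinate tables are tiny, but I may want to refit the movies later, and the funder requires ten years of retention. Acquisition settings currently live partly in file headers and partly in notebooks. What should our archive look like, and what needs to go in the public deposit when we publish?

I'd keep the raw movies, losslessly compressed, in institutional cold storage, and use the group drive only for active work and coordinate tables. You can't refit from coordinates, and the volume is manageable: 200 runs a year is 3 TB before compression. Ask IT or the library about a ten-year tier with two copies in separate locations. If there isn't one, cloud archive storage works, but budget for retrieval fees.

Give each run one folder with a unique ID, containing:

- The movie as compressed OME-TIFF, or OME-Zarr if you process in chunks and can bundle its many files. Expect roughly 1.5 to 3-fold compression.
- An export of the original headers, since conversion can drop fields.
- One YAML or JSON file with sample, labeling, buffer, objective, filters, laser powers, exposure, pixel size, and camera gain and offset.
- Camera and PSF calibrations, plus any channel registration.
- Unfiltered and final coordinates, with software versions and fitting, drift and filtering settings.
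- Checksums, verified after each transfer.

Have a script fill the metadata file from the headers, and add the notebook details on the day of acquisition. Keep a shared index with one row per run, and backfill old runs starting with those headed for papers. Before deleting any originals, restore one archived run and confirm that the pixels and fit match. Test a restore yearly, and agree in writing which failed runs can be discarded.

For publication, deposit the coordinate tables behind every figure and statistic, with units and column definitions, along with metadata, calibrations, analysis code and a README mapping runs to figures. I'd include the corresponding raw movies too, using the BioImage Archive, which is free and handles large datasets. Zenodo suits code and tables, but its standard 50 GB limit holds only a few movies. Choose an open license, cite the accession, and check your funder's wording, since the ten years may start at publication or grant end.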